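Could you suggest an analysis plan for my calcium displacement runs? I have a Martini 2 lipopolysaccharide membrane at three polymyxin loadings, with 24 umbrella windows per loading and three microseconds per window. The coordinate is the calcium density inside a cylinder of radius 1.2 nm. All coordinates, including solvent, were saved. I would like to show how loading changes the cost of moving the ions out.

Screen for freezing before comparing curves. Depletion can immobilize headgroups, ions and water, and more peptide means less depletion is needed, so apparently converged profiles may rank backwards.

Take each window's last microsecond and make separate averaged lateral density maps for calcium, core and headgroup water. Then plot mean phosphate root mean square fluctuation against calcium density. Using an unbiased, peptide-free run as your reference, flag windows where fluctuations drop and water becomes spotty. Interpret only the range unflagged at every loading. That precaution is unvalidated, so test the trend with all-atom simulations.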